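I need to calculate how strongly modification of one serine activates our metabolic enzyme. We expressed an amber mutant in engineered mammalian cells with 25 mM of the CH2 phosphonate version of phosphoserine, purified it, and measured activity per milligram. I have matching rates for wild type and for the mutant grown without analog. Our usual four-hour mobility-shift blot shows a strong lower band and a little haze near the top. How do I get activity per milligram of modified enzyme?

Your answer depends on the incorporated fraction, so remeasure that first. The haze may be your modified enzyme. On Phos-tag gels, this analog can migrate much more slowly than either phosphoserine or serine, despite what its pKa implies. Long runs can disperse its band, and undercounting it would exaggerate the activation.

Try 100–120 minutes at 25 mA on an 8% Phos-tag gel, cutting the time if haze persists. Serine and phosphoserine can share a band. Load all three preparations, since wild type will reveal any native phosphorylation bands. Add bacterial serine, phosphoserine and analog standards, because this behavior has been characterized in very few proteins.

Transfer everything below the stacking gel. Using the high band that matches the analog standard and is missing without analog, calculate f = upper / (upper + lower). A value around half would be unsurprising.

Then calculate modified activity = [measured activity − (1 − f) × background activity] / f. Your no-analog preparation supplies the background, provided tandem mass spectrometry shows that its mix of serine, phosphoserine and glutamine resembles that of the lower band.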